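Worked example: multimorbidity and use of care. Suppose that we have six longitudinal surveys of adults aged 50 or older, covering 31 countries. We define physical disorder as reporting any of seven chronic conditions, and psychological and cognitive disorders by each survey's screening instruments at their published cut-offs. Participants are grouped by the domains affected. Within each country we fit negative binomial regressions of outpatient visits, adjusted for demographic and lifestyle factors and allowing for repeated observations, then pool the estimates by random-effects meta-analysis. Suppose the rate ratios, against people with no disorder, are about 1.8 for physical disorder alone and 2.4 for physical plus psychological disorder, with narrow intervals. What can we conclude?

Both ratios use the same reference group. People with physical disorder alone have about 80% more outpatient visits than people with no disorder, and those with physical plus psychological disorder have about 140% more. Dividing 2.4 by 1.8 gives about 1.33, so the combined group has roughly a third more visits than the physical-only group. For illustration, if people with no disorder made three visits a year, comparable people in the other groups would make about 5.4 and 7.2.

Screening instruments are imperfect, so we should ask whether the placement of the cut-offs could have produced this pattern. Some people with real psychological disorder will fall below the threshold and be counted as physical-only, while some without it will be counted in the combined group. Such mixing generally makes the groups more alike, narrowing the gap. Moving the threshold would change the exact ratio, since a stricter one selects more severe cases, but erasing or reversing the gap would require visits to relate to symptom scores in an odd way near the published cut-off. Nothing here suggests that, and the thresholds were set independently of these visit counts. Errors in cognitive screening would similarly move some people between groups without offering an obvious way to create the gradient.

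The surveys use different instruments, but each comparison is made within a country, among people assessed in the same way. The random-effects model then allows the association to vary between countries, and the narrow intervals tell us that its average is precisely estimated. The cut-offs therefore give us no reason to change the reading.

We can conclude that, on average across these countries and after adjustment, physical disorder in adults aged 50 or older is associated with about 1.8 times the outpatient visit rate of those with no disorder. Physical plus screen-defined psychological disorder is associated with about 2.4 times that rate, roughly a third above physical disorder alone.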